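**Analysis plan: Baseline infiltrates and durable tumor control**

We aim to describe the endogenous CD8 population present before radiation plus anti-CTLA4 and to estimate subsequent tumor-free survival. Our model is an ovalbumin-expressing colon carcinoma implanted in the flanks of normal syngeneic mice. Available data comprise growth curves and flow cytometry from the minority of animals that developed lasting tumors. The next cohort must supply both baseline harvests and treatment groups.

**Cohort preparation.** Early CD8 rejection probably limits enrollment and can persist at higher cell doses. We will therefore give 200 µg of depleting anti-CD8 intraperitoneally on day 0 only, alongside 2.5–5 million subcutaneous cells. Complete take is possible, but the approach rests on one model, so an isotype-controlled pilot will assess take, growth and infiltration.

**Timing.** Blood staining with an unblocked clone will document depletion within days and recovery weekly. Baseline harvests and therapy will begin around day 21, or later if recovery requires it and humane endpoints permit.

**Baseline outcomes.** We expect numerous CD8 cells carrying exhaustion markers. We will report cells per gram, PD-1, CD39, LAG-3 and TIGIT, and assess function separately by peptide-stimulated interferon gamma.

**Essential comparison.** Undepleted mice will receive the same therapy. We will compare tumor-free survival and, in companion harvests, CD103 on multimer-positive CD8 cells. Transient interference with the implantation response can prevent this combination from curing tumors even when blood counts normalize. Our three-week interval after anti-CD8 is untested, so failure confined to depleted mice will point to the preparation as a likely cause.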